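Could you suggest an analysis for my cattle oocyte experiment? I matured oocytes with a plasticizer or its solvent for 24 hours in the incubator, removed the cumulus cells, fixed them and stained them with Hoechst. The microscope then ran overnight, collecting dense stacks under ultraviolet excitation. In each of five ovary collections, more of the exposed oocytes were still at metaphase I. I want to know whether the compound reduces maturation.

Your oocytes were fixed before the ultraviolet imaging began, so their meiotic stage was already settled. Had you filmed them alive, the compound might have made them more prone to imaging damage than the controls, and you would need unfilmed groups of both. That cannot have happened here, so compare them directly. Stage the stacks blind, calculate the fraction at metaphase II in each group, and subtract exposed from solvent within each collection. Report the mean of the five differences with its confidence interval as the compound's effect on maturation.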